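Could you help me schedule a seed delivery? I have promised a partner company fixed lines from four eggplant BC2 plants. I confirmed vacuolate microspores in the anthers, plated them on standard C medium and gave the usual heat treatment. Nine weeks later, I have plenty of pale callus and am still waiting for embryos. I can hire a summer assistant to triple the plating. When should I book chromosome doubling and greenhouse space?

The telling detail is nine weeks of callus from correctly staged anthers. C medium, with its 2,4-D and kinetin, produces only callus in some genotypes, so tripling the plating will probably triple the callus. Hold the bookings until you have run this pilot.

1. Chill fresh buds at 4 °C for a day, then surface-sterilise them.
2. Prepare half-strength MS with vitamins (2.2 g/L), 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Change the whole recipe, since the hormone's separate contribution is unknown.
3. For each donor, plate three dishes of 15 anthers concave side down, with matching C dishes. Support for this recipe comes from one laboratory, so your plants need their own check.
4. After eight days at 35 °C in darkness, move to 25 °C with 16 hours of diffuse light. Subculture on R medium every 15 days.
5. Transfer cotyledonary embryos to the new recipe without zeatin riboside.

Responsive donors can give embryos in a month and seedlings in about six weeks. Set your dates then, expecting somewhat under half of normal embryos to become established plants. Use flow cytometry to identify haploids for doubling, and markers to verify that diploids are homozygous.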